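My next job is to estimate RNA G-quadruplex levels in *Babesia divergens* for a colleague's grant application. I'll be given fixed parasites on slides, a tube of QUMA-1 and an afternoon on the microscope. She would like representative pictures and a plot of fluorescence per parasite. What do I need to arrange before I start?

First I need to know what the dye reports in these cells. It is RNA-selective in human cells, yet in fixed *Plasmodium falciparum* much of its signal looks nuclear and is DNase-sensitive, so total brightness overstates RNA there. The evidence is limited and qualitative, and doesn't establish what happens in *Babesia*. I'll have to check.

That means three permeabilised slides per sample, incubated for 1 h at 37°C. One gets 0.12 U/µl DNase, one gets 5 U RNase A plus 20 U RNase T1, and one gets buffer. I'll wash three times for 5 min in PBS, put 1 µM QUMA-1 and 2 µg/ml DAPI in the last wash, and rinse in RNase-free water. DAPI will show me the nuclei and whether DNA digestion worked. Stages and microscope settings must match.

If DNase takes away much of the signal, her plot of totals won't measure RNA. If neither enzyme removes it, I'll suspect background or failed digestion. I'll send her only RNase-sensitive, DNase-resistant signal as candidate RNA quadruplexes.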